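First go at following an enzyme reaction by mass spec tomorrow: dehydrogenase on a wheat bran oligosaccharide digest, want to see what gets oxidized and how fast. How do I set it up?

Run the reaction in a tube, quench timed samples and analyze them by LC-MS, ideally with amide HILIC and negative electrospray. Separation matters because the acids and neutral sugars ionize very differently and suppress one another.

- Today, inject the digest to check the signal and list the main masses. Expect mostly pentose oligomers, 132 Da apart, and some hexose oligomers, 162 Da apart. Heat the digest for ten minutes at 95 °C and spin it if the hydrolases are still active.
- Prepare 500 µL at about 1 mg/mL in 20 mM ammonium acetate, at a pH and temperature that suit the enzyme. Exchange the enzyme out of phosphate, salt or glycerol.
- Include an electron acceptor in excess over reducing ends, such as 5 mM fresh benzoquinone if your enzyme accepts it.
- Try 0.1 and 1 µM enzyme, with a control lacking enzyme and a positive control on a known substrate.
- Sample before adding enzyme, then at 2, 5, 15, 30, 60 and 120 minutes and overnight. Mix 25 µL with 75 µL of cold acetonitrile containing an internal standard such as maltitol, then spin. Reinject an early sample later to confirm that the quench holds.
- Run roughly 80 to 40% acetonitrile with 10 mM ammonium acetate, scanning m/z 150 to 2000.

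Oxidation at the reducing end gives the lactone at 2 Da below the parent and, after hydrolysis, the acid at 16 Da above it. If you use positive mode, beware that potassium adducts also sit 16 above sodium adducts (15.974 versus 15.995 for oxygen).

For speed, compare each parent's loss against its own starting area, normalized to the internal standard, and use the product peaks as confirmation. Arabinose and xylose have the same mass, so you'll learn size but not branching.

Without LC, MALDI or infusion of diluted samples will show what gets oxidized, though rates will be rough. Freeze spare samples either way.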